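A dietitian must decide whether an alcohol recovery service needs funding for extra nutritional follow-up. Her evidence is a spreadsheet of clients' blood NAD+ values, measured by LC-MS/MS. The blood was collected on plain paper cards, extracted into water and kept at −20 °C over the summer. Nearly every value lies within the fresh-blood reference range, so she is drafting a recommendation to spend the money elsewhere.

1. Do these values justify redirecting the money?

They do not. NAD+ drops on cards but can multiply roughly twofold in frozen water extracts, so deficient clients may appear well supplied.

2. Could she simply halve every value?

No, the gain is erratic, and its size in deficient people is unknown.

3. What should she request before deciding?

She needs new spots on guanidinium-coated cards, chilled and promptly eluted, then measured immediately or frozen in 67% acetonitrile. The laboratory should confirm agreement with freshly extracted blood before she counts the clients needing follow-up.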